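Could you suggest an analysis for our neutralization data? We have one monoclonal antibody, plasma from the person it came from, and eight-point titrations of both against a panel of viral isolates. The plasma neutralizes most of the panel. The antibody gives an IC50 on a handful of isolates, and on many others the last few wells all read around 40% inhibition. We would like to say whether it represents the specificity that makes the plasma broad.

Those steady readings suggest that the antibody blocks only a fraction of each virus population. IC50 scores that as resistance at any dose, so you could dismiss the right specificity.

First fit inhibition against concentration c as T/[1 + (m/c)^h], leaving plateau T, midpoint m and slope h free. If several plateaus lie near or below 50%, score the entire panel at 20% absolute inhibition: IC20 = m × [20/(T − 20)]^(1/h). Sensitive isolates must have T above 20 and reach 20% reproducibly and dose-dependently within your range.

Next validate the threshold, because it rests on little evidence. At matching doses across the panel, an irrelevant antibody should give no IC20, and weak neutralizers should stay narrow. Raise it above any control noise, never adjusting it to suit the plasma.

Then look for overlapping antibody and plasma calls and a strongly negative Spearman correlation between IC20 and ID50, tying resistant isolates as least potent. Confirm that antibody-resistant epitope mutants also lose plasma sensitivity.

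Report maximum inhibition and IC20, IC50 and IC80 breadth. Agreement supports shared specificity, but it neither shows protection nor means this antibody alone produces the plasma titers.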